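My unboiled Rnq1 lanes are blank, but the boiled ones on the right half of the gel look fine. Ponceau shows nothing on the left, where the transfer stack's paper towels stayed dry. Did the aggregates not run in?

They probably ran in fine, but the left half didn't transfer. Dry towels mean that no buffer flowed through that side to carry protein onto the membrane. Even if Rnq1 had stuck in the wells, the other lysate proteins should have shown up with Ponceau.

The likeliest cause is a wick that didn't cover that side or reach the buffer, followed by a tilted stack or a large air pocket. If the gel is still moist, try transferring it again onto fresh membrane, though diffusion will have blurred it. Otherwise, rerun the samples and set up as follows:

1. Build a level stack of dry towels wider than the gel, avoiding folds that raise one side.
2. Add dry blotting paper, one wet sheet, wet nitrocellulose, the gel and three more wet sheets, rolling out bubbles at each wet layer.
3. Lay a soaked wick across the full width, with both ends in plenty of TBS. Keep it off the towels, using Parafilm around the gel, so buffer can't bypass it.
4. Put a light, flat plate on top. Check after 30 to 60 minutes that both sides are getting damp, then leave it overnight.
5. Stain with Ponceau before blocking.

Load each unboiled sample beside its boiled partner, so that a local transfer failure can't mimic a treatment effect. If Ponceau is even next time and the unboiled Rnq1 is still missing, check that the membrane covers the wells and look for signal there.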